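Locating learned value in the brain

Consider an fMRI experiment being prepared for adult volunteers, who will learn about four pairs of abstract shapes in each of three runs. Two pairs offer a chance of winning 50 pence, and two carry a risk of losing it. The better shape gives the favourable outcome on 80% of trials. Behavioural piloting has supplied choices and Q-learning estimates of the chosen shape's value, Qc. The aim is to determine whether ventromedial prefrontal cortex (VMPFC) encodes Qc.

This aim requires a second measurement. Confidence accompanies both high Qc and high VMPFC activity, so leaving it out can exaggerate the value effect. Between each choice and its outcome, have volunteers report the chance that they selected the better shape, on a scale from 50% to 100%. Performance is no substitute, as people tend to feel a few percentage points surer when pursuing gains than when avoiding losses, even at equal accuracy.

Build one general linear model containing cue, response, rating and feedback events. Pool all pairs into one cue regressor and modulate it by both Qc and confidence, without serial orthogonalisation. Convert each to z = (x − mean)/SD within participant and run, which puts the coefficients on a common scale. Standardising gains and losses separately would erase a difference that VMPFC appears to track.

Within an independently defined mask, apply a one-sample t-test to each coefficient and a paired test to compare them. Value coding beyond confidence is supported only when Qc remains significant. The signals may coexist, and because asking for ratings may alter VMPFC activity, conclusions may not transfer to unrated tasks.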